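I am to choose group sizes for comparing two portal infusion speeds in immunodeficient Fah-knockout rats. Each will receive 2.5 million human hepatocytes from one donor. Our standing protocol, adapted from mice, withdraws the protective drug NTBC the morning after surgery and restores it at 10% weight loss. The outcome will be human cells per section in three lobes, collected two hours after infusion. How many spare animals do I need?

Spares depend on losses, and our rescue threshold was set in another species. A borrowed threshold assumes that the new animal declines at the old one's pace. Mice last four to eight weeks without NTBC, but rats last about ten days, and their weight is an unreliable guide to liver injury. A months-long experiment would therefore lose rats to late rescue, and would need fixed cycles of seven days at 0.2 mg/L and four at 5 mg/L.

But rescue can only come late if the drug has been taken away. My livers will be collected on the day of surgery, with every rat still protected, so the trigger cannot affect these counts. I'll size the groups from the variation between animals, average the lobes within each rat, and add only our usual allowance for surgical failure.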